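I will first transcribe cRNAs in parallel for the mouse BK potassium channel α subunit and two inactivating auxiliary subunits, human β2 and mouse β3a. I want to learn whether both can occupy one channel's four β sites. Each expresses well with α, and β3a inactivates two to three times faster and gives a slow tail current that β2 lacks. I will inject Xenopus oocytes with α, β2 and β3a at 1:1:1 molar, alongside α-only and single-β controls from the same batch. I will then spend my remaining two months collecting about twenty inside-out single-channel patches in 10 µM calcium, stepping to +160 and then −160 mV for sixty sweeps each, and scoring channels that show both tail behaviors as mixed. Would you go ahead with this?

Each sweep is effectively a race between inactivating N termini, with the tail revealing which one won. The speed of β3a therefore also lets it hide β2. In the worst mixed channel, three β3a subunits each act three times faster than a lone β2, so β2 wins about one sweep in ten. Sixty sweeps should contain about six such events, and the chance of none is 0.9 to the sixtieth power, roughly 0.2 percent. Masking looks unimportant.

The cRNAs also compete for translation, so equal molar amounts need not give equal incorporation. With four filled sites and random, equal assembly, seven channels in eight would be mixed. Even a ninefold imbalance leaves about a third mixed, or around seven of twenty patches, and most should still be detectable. Yet ninefold is only a number I picked. Has anything measured the balance when the two subunits compete? Good expression was established separately, and the controls also test them separately. With all the remaining time going into twenty patches, a strong bias would be discovered too late to fix.

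Reasoning takes me as far as wanting that measurement. The direction of the bias had to be measured, and the evidence so far is limited: human β2 dominates mouse β3a in oocytes, so an equal mixture looks much like β2 alone, and a severalfold β3a excess is needed to restore a substantial slow tail. The cause is unknown. Comparing macroscopic tails from coinjected and single-β oocytes would reveal it within days.

So I would change the injection before going ahead. Hold α and β2 at 1:1, titrate β3a from a fourfold to a twenty-fourfold excess, and choose a mixture in which both tail behaviors contribute substantially, probably near eightfold. Then record your sixty sweeps per patch, rejecting patches with double openings. At that verified ratio, I think your chances are good.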